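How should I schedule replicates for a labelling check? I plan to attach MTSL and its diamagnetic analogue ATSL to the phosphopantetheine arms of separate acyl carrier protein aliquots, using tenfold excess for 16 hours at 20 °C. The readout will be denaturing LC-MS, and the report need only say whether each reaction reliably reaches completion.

Similar labels can give their carrier quite different tendencies to stick, so pairing them makes me pause. Even a dye placed away from a peptide's binding motif can, for unknown reasons, make it insoluble.

ATSL can trap this arm in two states, probably by docking, which splits NMR peaks and distorts distances. To mislead you, though, it needs a measurement sensitive to conformation. Yours unfolds the protein and weighs it. Both states have the same mass, and both rightly count as labelled.

Keep both reagents and use ordinary replication. Set up three independent reactions for each in the late afternoon, then run them next morning beside untreated holo protein, looking for any remaining unlabelled mass.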